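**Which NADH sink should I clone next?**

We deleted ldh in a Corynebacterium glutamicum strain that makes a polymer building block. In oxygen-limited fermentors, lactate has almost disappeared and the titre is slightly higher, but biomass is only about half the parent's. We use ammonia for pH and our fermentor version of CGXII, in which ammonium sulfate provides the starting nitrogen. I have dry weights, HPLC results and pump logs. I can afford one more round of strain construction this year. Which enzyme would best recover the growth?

**Best answer**

You may not need another enzyme. Your plan assumes that the growth loss is a fixed redox defect, but your recipe omits urea, and putting it back can return Δldh growth to about the parental level.

Your pump logs should show one possible reason. Ammonia enters when acid is made, so removing lactate also cuts a nitrogen feed. You can estimate that feed in g N/L as 14 × (lactate + acetate + 2 × succinate), using mol/L. Urea also yields CO2, which could help cells reoxidise NADH by making succinate. Neither explanation is established, so try urea even if your ammonium looks sufficient.

Before ordering primers, I would do the following.

1. Set up replicated parent and mutant cultures, each with and without 5 g/L filter-sterilised urea on top of the ammonium sulfate. If you can manage just one mutant run, add urea. Connect acid, as pH may climb initially.
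2. Hold stirring, gas flow and fill volume constant. Two probes reading zero can conceal different oxygen supplies.
3. Track ammonia use, remaining ammonium, organic acids and amino acids.
4. Rank candidates by titre over dry weight at one time point, keeping an eye on titre itself. Yours already makes over twice as much per gram as its parent.
5. If growth and glucose consumption recover and production stays ahead, compare both strains in fed-batch with urea. Let titre, yield and volumetric productivity decide, and expect a narrower margin than twofold.

Choose your cloning target from those cultures. A rescued strain may accumulate more succinate and acetate, which could point to a quite different modification. If growth stays poor, a redox intervention becomes more reasonable. Adding equivalent ammonium and bicarbonate separately can help identify what is missing.

The evidence is slim, the dose is not optimised, and I would not assume that other deletions respond. Check a few oxygen levels for your product as well.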